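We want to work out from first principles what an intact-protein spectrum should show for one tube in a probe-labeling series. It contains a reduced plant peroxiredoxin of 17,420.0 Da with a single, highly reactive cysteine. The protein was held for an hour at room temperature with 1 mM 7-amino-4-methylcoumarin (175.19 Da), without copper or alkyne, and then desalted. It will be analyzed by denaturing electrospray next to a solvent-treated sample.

The substituent on this coumarin is an amine, and that decides the prediction.

An ion carrying z protons appears at m/z = (M + 1.007z)/z. Deconvolution recovers M = z(m/z − 1.007). Desalting and denaturation largely remove loosely bound dye, so M equals the starting mass plus any atoms covalently gained, minus any lost.

With a millimolar aryl azide, those terms can be nonzero. A reactive thiol can attack the azide within an hour, even without click reagents, and expel nitrogen. The resulting sulfenamide gains the azide mass minus 28.01 Da, and a sulfur-loss species can accompany it at −32.06 Da.

Both entries depend on an azide being present, and this tube contains none. The amine offers the thiol no equivalent reaction, so the gain and loss are both zero:

M = 17,420.0 + 0 − 0 = 17,420.0 Da.

The 20+ ion, for example, should fall at m/z 872.0. Deconvolute as usual, assign the parent, and compare any small oxidation or salt peaks with the solvent-treated sample. This tube serves as a normal dye-only control.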